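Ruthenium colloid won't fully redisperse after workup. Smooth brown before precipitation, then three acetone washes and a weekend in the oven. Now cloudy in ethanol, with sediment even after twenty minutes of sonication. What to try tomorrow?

The oven probably aggregated it, perhaps helped by the washes removing stabilizer. Try small portions in this order:

- Soak in ethanol at 40 to 50 °C with stirring for several hours, since hard-dried polymer coatings swell slowly.
- In parallel, do the same with extra stabilizer. If only this clears, you overwashed.
- If the sediment is pale, test it with water. Dissolving suggests leftover salts, which you can spin out of the ethanol.

Black sediment that survives overnight is probably irreversibly aggregated. Spin it off, keep the brown supernatant and reassay its ruthenium, or remake it if little color remains.

Next time, wash once or twice and redisperse the pellet while damp. Add ethanol to the dried material under nitrogen, because fine ruthenium can ignite the vapor.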